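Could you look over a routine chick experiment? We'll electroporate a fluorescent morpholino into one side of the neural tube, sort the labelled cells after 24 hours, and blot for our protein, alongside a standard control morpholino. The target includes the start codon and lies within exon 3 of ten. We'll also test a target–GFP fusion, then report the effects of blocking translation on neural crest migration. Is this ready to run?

Patchy electroporation would be most people's concern, but sorting keeps unlabelled cells out of your blot. What catches my eye is that your binding site is also present in the raw transcript, on a segment that the cell has to select and join at both ends. Occupying such a segment can change the product before the step you meant to inhibit is ever reached.

If exon 3 were omitted, the start codon would go with it and your protein band would fade. The fusion, lacking introns, would be silenced regardless. Both tests would seem to confirm a translation block while the embryo was making a different message.

Morpholinos inside internal exons can cause skipping even at the start codon, and those across junctions can cause retention, probably by interfering with the splicing machinery. For your chick gene that is only a suspicion, so add one assay before going ahead. Take RNA from sorted cells at the dose used for migration, treat it with DNase, and run RT-PCR between exons 2 and 4. Include control-morpholino cells and a reaction without reverse transcriptase. Look for shorter and longer products, using an intronic primer for long introns, and sequence what you find. Quantify the normal product against a reference transcript, and confirm the migration defect with a non-overlapping morpholino.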